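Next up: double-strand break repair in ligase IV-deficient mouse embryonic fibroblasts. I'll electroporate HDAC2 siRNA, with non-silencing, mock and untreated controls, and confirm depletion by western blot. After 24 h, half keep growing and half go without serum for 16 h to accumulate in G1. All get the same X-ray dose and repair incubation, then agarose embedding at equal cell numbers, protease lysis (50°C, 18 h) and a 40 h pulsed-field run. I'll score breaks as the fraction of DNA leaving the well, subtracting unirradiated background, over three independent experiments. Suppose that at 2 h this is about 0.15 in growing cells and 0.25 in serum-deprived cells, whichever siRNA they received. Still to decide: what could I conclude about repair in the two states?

I start with the X-rays, which should make about the same number of breaks per unit of DNA in both states. Over 2 h some are rejoined, and the remainder is what I want to measure. Lysis at 50°C then converts some heat-labile lesions into extra breaks, but both arms get that treatment, and many such lesions are gone by 2 h, so I doubt it explains the gap.

Next the fragments must leave the well, and here some get left behind. DNA carrying replication forks and bubbles stays trapped even when broken. My growing cultures contain many S-phase cells, while the serum-deprived ones contain few. If roughly 40–50% of the growing cells' DNA is in S-phase cells and is released a third as efficiently, their signal falls to about 0.7 of the G1 value. That turns 0.25 into roughly 0.17 with identical repair, nearly the whole difference. Subtracting unirradiated background cannot recover trapped DNA, and equal cell numbers do not help. All the siRNA controls share the same bias.

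So I can't conclude that serum-deprived cells repair more slowly. They may, since backup end-joining can weaken in quiescence, but these numbers cannot separate that from easier DNA release. I need a dose-response curve for each state and treatment, irradiated on ice with no repair, to convert release into equivalent dose and compare the fraction remaining from time zero. For now, I can only say that HDAC2 depletion made no detectable difference to the 2 h signal within either state.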